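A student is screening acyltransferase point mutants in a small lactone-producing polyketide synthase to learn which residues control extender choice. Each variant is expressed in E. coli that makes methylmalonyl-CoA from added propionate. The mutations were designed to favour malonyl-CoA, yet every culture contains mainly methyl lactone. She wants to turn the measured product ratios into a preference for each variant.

Each product forms in proportion to its extender's concentration times the module's efficiency with it. Dividing gives the working model desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S is selectivity. Propionate raises the denominator while native malonyl-CoA stays scarce, so even a successful mutant can make mostly methyl lactone.

She must therefore vary supply. She should add matC and matB for malonate import and activation, then feed 20 mM propionate with and without 20 mM neutralized malonate. She should judge the supplemented variants, checking that desmethyl titre itself rises. Numerical values of S also require measuring both pools.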